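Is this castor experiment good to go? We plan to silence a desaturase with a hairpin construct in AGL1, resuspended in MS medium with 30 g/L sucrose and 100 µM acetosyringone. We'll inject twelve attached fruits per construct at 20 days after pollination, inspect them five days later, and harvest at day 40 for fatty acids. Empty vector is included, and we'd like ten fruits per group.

Best answer: Not yet. You are treating at a very immature stage, checking soon afterwards and measuring much later. Harm to developing tissue can take weeks to show in full, so an early inspection says little about how much will reach the end.

With castor injected at 20 days, you may find about half still there on your fifth-day visit and decide that the experiment is salvageable. By harvest, expect essentially none, in either group. The reason may be that the endosperm is still dividing, but that is unproven. Moving to day 30 doesn't help much.

Your medium is fine. Shift the injection to about 40 days after pollination, when oil synthesis is at its fastest, and the harvest to day 60. Cut open a spare first to see that the endosperm is well defined and hasn't begun to dry. Use bacteria at an optical density of 0.2, about 300 µL per seed, with a second hole to release the pressure. You will still lose 50–60%, so twelve fruits would give you five or six. For ten, inject at least 25 per group, and more if the construct won't be expressed in every survivor.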